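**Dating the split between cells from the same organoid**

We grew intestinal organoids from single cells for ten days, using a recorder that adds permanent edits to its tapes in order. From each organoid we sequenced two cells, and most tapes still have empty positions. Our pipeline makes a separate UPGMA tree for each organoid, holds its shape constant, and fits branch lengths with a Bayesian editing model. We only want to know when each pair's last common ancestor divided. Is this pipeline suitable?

**Accepted answer**

Yes. Holding a clustering tree constant causes trouble when it puts cells in the wrong groups. The editing model cannot move them, and may compensate by dating divisions too early, which makes growth look much faster. With larger trees, that is a reason to infer the shape and dates together.

You have two cells per tree, and there is only one way to join two tips. UPGMA cannot have chosen wrongly, and a topology search would return exactly the same shape.

Go ahead with your pipeline. Set each origin to ten days before harvest, and allow per-tape editing rates and unequal insertion probabilities. Share those parameters among organoids if the recorder line and conditions are the same. Shared leading edits inform the time before the split, while the later edits inform the time after it.

Check convergence, then report ten minus the node's age as the day of division, with its credible interval. Try a second reasonable prior on that age too, since a pair with few edits carries little timing information.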